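Can a model match its data and still mislead?

Remembered dot positions are pulled toward particular regions of an image. Fit a preset number of attracting points, and neighbouring regions may be fused into one misplaced point, since the count is not allowed to change.

In brain scans of learning, one frontal region's activity tracks confidence, which rises with an option's value. Omitting confidence fixes its effect at zero, and can inflate the effect of value. Both fits pay for an imposed choice by distorting what remains adjustable.

**Exercise**

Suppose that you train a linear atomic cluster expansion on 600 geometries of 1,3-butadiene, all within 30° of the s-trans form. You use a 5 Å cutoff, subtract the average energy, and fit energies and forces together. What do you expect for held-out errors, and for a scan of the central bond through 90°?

**Solution**

The imposed choice, like the count or the zero effect, is the one-body energy. The interactions are what remains adjustable. They vanish for separated atoms, which the model therefore rates as no less stable than butadiene.

Held-out errors should be small, but the scan may fall where it ought to climb, suggesting a stable twisted molecule. The parallels cannot supply that direction. It is a known failure of these potentials, probably arising because the fit never builds a deep binding well.

The reference thus shapes the unsampled surface even though no bond breaks. Fix the one-body terms to isolated C and H energies, calculated in their ground spin states with the training settings. The targets become E_total − 4E0(C) − 6E0(H), several negative eV per atom. Do not centre them or free an intercept. Expect slightly worse held-out errors, and verify the barrier with a reference scan.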